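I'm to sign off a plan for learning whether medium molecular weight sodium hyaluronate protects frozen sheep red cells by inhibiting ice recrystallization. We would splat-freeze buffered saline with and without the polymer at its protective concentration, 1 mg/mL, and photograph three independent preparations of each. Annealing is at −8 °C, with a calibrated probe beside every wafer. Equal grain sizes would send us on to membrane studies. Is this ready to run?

Stage drift is the usual worry, since grain growth depends steeply on temperature, but the probe will catch that. What bothers me is that we would explain the behaviour of a mixture by testing only part of it. Ingredients can change one another's behaviour, so an activity that needs two of them disappears when either is left out, however well the measurement is made.

Our missing ingredient is the cells. This particular polymer can do nothing detectable in saline, yet give grains roughly 40% smaller with sheep red cells at about 8% hematocrit. The evidence is thin and the reason unsettled, but our plan is liable to underestimate inhibition and send us off to membranes with a live explanation discarded.

So it isn't ready. Before dismissing the mechanism, I need polymer plus cells against saline plus cells, alongside the original pair. The cells-only group will tell me whether cells simply get in the way of the ice. I'll wash them, match their density between groups, and cover both our freezing hematocrit and 8%. For each sample, I'll drop 6 μL from about 1.5 m onto a slide at −78 °C, anneal for 20 minutes, and average the ten largest crystals per field. I'll call the inhibition cell-dependent if the treated-to-control size ratio with cells is clearly below both one and the cell-free ratio.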